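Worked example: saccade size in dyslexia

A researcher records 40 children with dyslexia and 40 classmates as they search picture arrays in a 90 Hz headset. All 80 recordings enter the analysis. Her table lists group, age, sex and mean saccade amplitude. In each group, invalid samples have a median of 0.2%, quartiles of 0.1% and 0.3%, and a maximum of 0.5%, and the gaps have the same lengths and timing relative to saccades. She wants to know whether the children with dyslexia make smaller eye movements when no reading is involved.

A tracker running at this rate captures only a handful of samples per saccade, so a short gap can trim a movement, break it in two or hide it. Large saccades last longer and are more exposed. When one group loses more samples, its average amplitude can therefore fall for purely technical reasons, even if every recording is acceptable. Such a comparison needs an additional fit with percent invalid samples as a continuous covariate, whether or not the condition is responsible for the loss.

In this example, the groups match in the amount, spread and timing of their loss. Whatever small distortion the gaps introduce, neither group receives more of it. The ordinary comparison is suitable, and it proceeds as follows.

1. Keep one mean amplitude per child, obtained with identical detection settings. Treating individual saccades as independent observations would overstate the precision.
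2. Plot the means by group to see their spread and to catch implausible values.
3. Fit `amplitude ~ group + age + sex` by ordinary least squares. No participant random intercept is needed, because each child contributes a single row.
4. Inspect the residuals for unequal variance, marked skew and children with unusual influence on the fit.
5. Report the group coefficient in degrees with its 95% confidence interval. Interpret it as the difference in mean amplitude between children of the same age and sex.
6. Include the invalid-sample summary for both groups, so that readers can see that they were tracked equally well.

This decision applies to the picture task alone. If the same children later complete a reading task, the researcher should tabulate loss again over that task's analyzed period, since groups that are tracked alike in one activity may differ in another.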